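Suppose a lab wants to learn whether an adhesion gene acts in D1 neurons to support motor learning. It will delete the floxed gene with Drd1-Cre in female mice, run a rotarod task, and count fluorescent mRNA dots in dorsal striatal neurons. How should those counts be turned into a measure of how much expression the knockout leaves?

A cell's dots are detected transcripts plus background. For each cell type, germline nulls give the background mean, N. Cre-negative mice give normal expression plus background, C, and conditional mice give remaining expression plus background, K. Subtracting and dividing yields:

Fraction of signal remaining = (K − N) / (C − N).

Substituting neighboring D2 cells for C would assume that they are normal. That assumption fails for floxed Sulf1 with one GENSAT Drd1-Cre line in the adult male accumbens shell, where most D1 and most D2 neurons fall below the mRNA scoring threshold. Whether this carries over to another gene, region or sex is unsettled, so check it here.

Co-label the deleted exons, Drd1 and Drd2 in three mice of each genotype, process them together, and count blind. Calculate the fraction separately for D1 and D2 cells. If controls and nulls overlap, the denominator is unreliable and the assay needs improving.

Accept selectivity in this region if D1 is near zero and D2 is near one. If both drop, do not assign the motor phenotype to D1 cells alone.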